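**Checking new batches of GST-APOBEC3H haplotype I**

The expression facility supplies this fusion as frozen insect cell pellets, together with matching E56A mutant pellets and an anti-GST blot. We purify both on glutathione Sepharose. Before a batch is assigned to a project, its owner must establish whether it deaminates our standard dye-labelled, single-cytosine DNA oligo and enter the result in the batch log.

1. **Test the protein while it is still bound, and never reject a batch on an eluate result.** Elution can abolish this fusion's detectable activity.
2. Book one session for capture and assay, because loaded resin loses activity during refrigeration.
3. Remove lysate contaminants with cold PBS containing 250 mM NaCl, first with 1% Triton X-100 and then without.
4. Resuspend to 50% in reaction buffer (100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂, 5 mM DTT). Use wide-bore tips and remix often, since beads settle.
5. Immediately combine 18 µL with 2 µL of 1 µM oligo. Agitate for two hours at 37°C so that DNA reaches the enzyme.
6. Treat the supernatant with uracil DNA glycosylase and then alkali to cleave deaminated strands, and run a denaturing gel.
7. Log background-corrected product/(product + remaining substrate). Require product-free E56A and no-glycosylase lanes to exclude contaminants, and cleavage of a bead-incubated uracil oligo to validate detection.
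8. If the project needs soluble enzyme, also test an equal amount of eluted protein, since the loss has not been quantified.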